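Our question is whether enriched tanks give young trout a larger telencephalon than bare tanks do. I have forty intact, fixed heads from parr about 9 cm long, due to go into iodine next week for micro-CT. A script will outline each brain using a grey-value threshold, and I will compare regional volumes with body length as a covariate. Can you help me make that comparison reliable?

The comparison depends on what you do before staining. Lenses accumulate iodine and harden the beam, so brain near the eyes may drop below your threshold and be counted as missing volume. Free and remove both lenses through small openings at the corneal border, leaving the eye cups and skull in place. Then soak every head in 50 mL of 1% iodine and 2% potassium iodide (w/v), refreshed daily, for roughly four days. Nobody should assume a correction factor for this unmeasured bias, so confirm timing and outlines on one head before processing the rest.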